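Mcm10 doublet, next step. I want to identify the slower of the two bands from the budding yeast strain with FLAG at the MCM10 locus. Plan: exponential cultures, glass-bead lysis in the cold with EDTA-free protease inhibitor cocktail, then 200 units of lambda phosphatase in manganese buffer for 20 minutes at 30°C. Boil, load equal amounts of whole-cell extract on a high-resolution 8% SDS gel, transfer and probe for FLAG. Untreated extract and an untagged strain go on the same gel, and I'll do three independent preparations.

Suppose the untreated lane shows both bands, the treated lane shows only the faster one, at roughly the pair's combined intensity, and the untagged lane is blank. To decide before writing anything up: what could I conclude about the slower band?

I could conclude that the slower band is, very probably, a phosphorylated form of Mcm10.

The blank untagged lane shows that both bands come from the tagged protein. Lambda phosphatase removes phosphate from serine, threonine and tyrosine, and phosphorylation often slows a protein on an SDS gel. The intensity matters too. If the slower form had simply been destroyed, the faster band would have stayed as it was. Gaining roughly what the slower band lost means that one was converted into the other.

Could 20 minutes at 30°C in crude extract do that by proteolysis instead? A protease would have to work despite the inhibitors, clip essentially all of the slower form, spare the FLAG tag and stop at the position of the faster band. An exposed tail can be trimmed, but proteolysis in an inhibited extract would more usually leave partial conversion, smaller fragments or less total signal. Clean, complete conversion in three preparations fits much better with the large dose of phosphatase I added. I'll keep the untreated aliquot in the same buffer at 30°C alongside the treated one, so that the enzyme is the only difference. Any help from the extract's own phosphatases would still mean that the shift was due to phosphate.

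The result doesn't identify the residues, the number of phosphates or the kinase. The faster band could also carry phosphates that don't affect its mobility, so I'll just call it the faster-migrating form.

For the write-up, I can say: "Mcm10-FLAG from exponentially growing cells migrates as a doublet. Lambda phosphatase converts the slower species into the faster one, indicating that the slower species is phosphorylated Mcm10."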